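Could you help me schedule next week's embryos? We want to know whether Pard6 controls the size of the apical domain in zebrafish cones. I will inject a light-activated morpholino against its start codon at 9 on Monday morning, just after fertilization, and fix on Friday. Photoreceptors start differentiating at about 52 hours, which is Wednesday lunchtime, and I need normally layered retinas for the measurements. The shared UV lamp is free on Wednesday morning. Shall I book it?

Book the lamp for Tuesday at 3 in the afternoon, when the embryos are 30 hours old, about 22 hours before differentiation. Blocking translation leaves existing Pard6 in place, and depletion can take almost a day, so Wednesday's exposure could give normal cones even if Pard6 is essential. Tuesday falls before layering is complete, but residual protein will probably largely protect it. This timing is only an estimate for your gene, so also try 24, 36 and 42 hours, and stain for Pard6 at 52 hours before accepting that nothing happens.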